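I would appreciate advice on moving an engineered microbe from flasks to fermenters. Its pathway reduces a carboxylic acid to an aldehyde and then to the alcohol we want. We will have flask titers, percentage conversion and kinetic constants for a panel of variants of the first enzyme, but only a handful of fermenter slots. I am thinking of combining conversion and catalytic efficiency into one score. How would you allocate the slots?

Both halves of that score punish slow enzymes, which sometimes make the better production strain. For 1,5-pentanediol in Corynebacterium glutamicum, the sluggish M296E variant of MAP1040 is middling in flasks but clearly surpasses wild type in batch fermenters. Reduced exposure to toxic aldehyde is the leading explanation. Your pathway may behave differently, so treat one slow candidate as inexpensive insurance.

1. Choose a variant with low kcat/Km whose flask titer falls within the replicate spread of wild type. Ignore its conversion figure.
2. Build a strain expressing the wild-type enzyme from a weaker promoter, giving you a second way to reduce activity.
3. Run both against ordinary wild type in duplicate batch fermentations, measuring alcohol, acid, biomass and chemically trapped aldehyde at intervals.
4. If both outperform wild type, try distributing later slots over low, medium and high activities. If neither does, favor the faster enzyme and examine the aldehyde-to-alcohol step.
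5. Retest the winner in fed-batch, where a batch lead can narrow.

Spend your first six slots this way, and hold off on a full activity series until they are finished.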